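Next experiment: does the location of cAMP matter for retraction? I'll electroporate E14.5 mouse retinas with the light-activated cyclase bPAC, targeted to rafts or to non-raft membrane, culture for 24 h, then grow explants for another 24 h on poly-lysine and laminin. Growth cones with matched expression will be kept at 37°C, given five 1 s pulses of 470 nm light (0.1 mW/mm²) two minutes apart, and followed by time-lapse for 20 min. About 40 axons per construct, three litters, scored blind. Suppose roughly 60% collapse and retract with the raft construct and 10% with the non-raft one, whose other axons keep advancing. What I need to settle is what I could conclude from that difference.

Blue light can harm growth cones, but your pulses total only 0.5 mJ/mm², a very small dose by live imaging standards. Both groups also receive the same light and carry the same flavin-binding enzyme at matched levels. Phototoxicity would have to be strongly selective for the raft construct to open a 50-point gap, and the non-raft axons mostly keep advancing. At most, it might contribute to their 10%.

What cancels less automatically is enzyme activity, since equal expression needn't mean equal cAMP output, either in the light or through weak dark activity during culture. However, the same soluble cyclase on two membrane anchors is unlikely to differ enough to explain roughly 24 versus 4 retractions. A cAMP sensor would confirm that the non-raft version works comparably, and unpulsed axons would confirm that retraction needs the light.

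You can reasonably conclude that location matters: cAMP generated by raft-targeted bPAC triggers collapse and retraction much more effectively than cAMP generated at non-raft membrane, consistent with a local pool coupled to the retraction machinery. This shows sufficiency under your stimulation conditions. Whether natural repellents need that pool is a separate question, which you could test with a raft-targeted cAMP buffer.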